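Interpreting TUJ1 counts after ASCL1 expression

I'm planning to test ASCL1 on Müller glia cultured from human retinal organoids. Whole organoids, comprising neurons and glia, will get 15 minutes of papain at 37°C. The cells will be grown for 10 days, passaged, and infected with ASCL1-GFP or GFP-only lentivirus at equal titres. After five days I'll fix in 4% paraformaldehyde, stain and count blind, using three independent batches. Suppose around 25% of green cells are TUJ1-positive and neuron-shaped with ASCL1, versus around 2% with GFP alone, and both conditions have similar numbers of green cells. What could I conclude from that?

The first thing to consider is that whole organoids contribute neurons as well as glia, and lentivirus can infect nondividing cells. A green, TUJ1-positive cell could therefore be a surviving neuron. However, papain dissociation, ten days of culture and a passage strongly favour adherent, dividing glia, and the GFP-only wells measure the remaining background at about 2%. For carryover to explain 25%, ASCL1 would have to enrich existing neurons roughly twelvefold among green cells. With the same starting cultures, equal titres and similar green counts, selective glial death cannot plausibly do that, and such a large effect on neuronal survival or labelling within five days is unlikely.

A second possibility is that the responding cells are residual retinal progenitors, which share many markers with Müller glia. They would need to make up roughly a quarter of the infected cells, or expand considerably, while producing few neurons in control wells. That could matter with young organoids, but is much less likely in organoids that have already differentiated into neurons and glia. Organoid age and the glial character of the starting culture define how firmly the result can be assigned to Müller cells.

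Finally, ASCL1 could switch on TUJ1 without completing a change of identity. Requiring neuronal shape makes isolated marker induction an insufficient explanation, although neither feature establishes neuronal function.

The supported conclusion is that ASCL1 induces neuron-like differentiation in these organoid-derived Müller glial cultures, in about 23 percentage points more of the transduced cells than background within five days. Early reprogramming of the glia is the likeliest explanation. The counts would not yet establish that the cells are mature, electrically active, stably converted or of any particular retinal subtype.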